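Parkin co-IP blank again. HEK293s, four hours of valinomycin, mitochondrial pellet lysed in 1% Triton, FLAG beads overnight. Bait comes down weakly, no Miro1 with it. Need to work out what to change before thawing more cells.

My best bet is that four hours is too long. Parkin sends Miro1 to the proteasome quickly, often within an hour or two, so there may be none left to pull down. Before thawing anything, I'll blot whatever input, unbound, cytosolic and insoluble fractions I have left for Miro1 and FLAG.

1. If Miro1 is missing from the input, degradation is the likely problem. I'll try 0, 15, 30 and 60 minutes of 1 µM valinomycin, adding 10 µM MG132 30 minutes beforehand.
2. If both proteins are in the input, the complex is probably too transient to survive Triton overnight. I'll crosslink intact cells with 1 mM DSP in PBS for 30 minutes, quench with 20 to 50 mM Tris and bind for just two hours at 4°C. Without crosslinking, 1% digitonin is the gentler option.
3. If FLAG is mostly cytosolic or insoluble, I'm losing bait during the prep. Whole-cell lysis avoids the fractionation losses, and shorter treatment should reduce insoluble Parkin. Weak FLAG everywhere suggests poor expression or Parkin turnover, which an untreated sample will distinguish.
4. If FLAG stays in the unbound fraction, capture is poor. I'll use fresh beads and keep DTT out of the lysis buffer.

For the next run, I'll combine the short time course, MG132 and whole-cell lysis, with and without DSP, using about 1 mg protein per IP and saving 5% as input. The buffer gets protease inhibitors and 10 mM NEM to preserve ubiquitination. I need a no-FLAG control, phospho-Ser65 ubiquitin to confirm PINK1 activation, and reducing sample buffer to cleave the DSP. I'll leave the membrane uncut, since weak bait may really be a ubiquitinated smear.

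If that's still blank, I'll try catalytically dead C431S Parkin, which spares Miro1 but recruits poorly. If I only need to show that Miro1 is a substrate, a denaturing Miro1 IP blotted for ubiquitin, with and without Parkin, is the more dependable experiment.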